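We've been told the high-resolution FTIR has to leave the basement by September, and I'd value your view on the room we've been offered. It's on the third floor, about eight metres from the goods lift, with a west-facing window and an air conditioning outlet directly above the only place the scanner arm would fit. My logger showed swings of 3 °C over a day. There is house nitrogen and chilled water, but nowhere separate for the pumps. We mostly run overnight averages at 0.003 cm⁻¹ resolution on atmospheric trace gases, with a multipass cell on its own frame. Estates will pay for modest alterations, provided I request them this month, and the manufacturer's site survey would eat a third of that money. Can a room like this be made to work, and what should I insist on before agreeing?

Probably, but I'd agree only on condition that it passes a vibration test. Temperature is fixable, whereas a lively floor may be beyond a modest budget.

Borrow a sensitive accelerometer and log both rooms for 24 hours, including loaded lift runs. Compare the results with the manufacturer's limits, which should be free to obtain. Pay for their survey if the results are marginal or your service cover requires it.

A 3 °C swing will shift your baseline and cell alignment. Insist on ±1 °C or better, ideally ±0.5, with no night or weekend setback, the outlet moved or ducted to a fabric diffuser, and the window shaded externally or insulated and blanked off. Ask for a ventilated pump enclosure with isolation mounts, flexible bellows and an exhaust line. Have Estates confirm floor loading, lift capacity and ventilation for the nitrogen purge.

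If you need vibration isolation, put the spectrometer and cell on one platform, since floating them separately lets the beam wander.

Request all of this in writing this month, and record reference line shapes and overnight noise downstairs as your acceptance test. If the floor fails even with the lift idle, press for a ground-floor room.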